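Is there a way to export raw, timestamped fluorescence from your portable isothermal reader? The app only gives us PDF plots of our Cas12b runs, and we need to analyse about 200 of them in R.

I can't confirm whether your reader offers raw export without the model and app version, but your best route is to ask technical support for a bulk CSV export. If the app can redraw old runs, the readings are probably still stored. Send the serial number, app and firmware versions, and ask for run ID, well, channel, timestamp, temperature and fluorescence before baseline correction or smoothing. Avoid reinstalling or updating the app until you have a backup, as it may hold the only copy.

Meanwhile, check any desktop software or web portal, which may have more export options, and see whether the reader appears as a drive over USB. An app backup or diagnostic export may also contain CSV, JSON or SQLite files. Working on a copy, you can open these in R with readr, jsonlite or RSQLite.

If you only have the PDFs, zoom far in on a curve. If it stays sharp, it is probably vector artwork, and you can recover the plotted points quite precisely. Batch convert the files with Poppler's pdftocairo using its SVG option, read the curve paths with xml2, and convert the coordinates to time and fluorescence using two known ticks on each axis. Calibrate every plot separately, since axes often autoscale, and watch for SVG transforms and an inverted vertical axis. The pdftools package can pull out run names and dates if they are stored as text.

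If the curves are pixelated, WebPlotDigitizer will work, though it is slow for 200 runs. Either way, you will recover only what was plotted, which may already be smoothed or normalised. That is usually adequate for time to threshold, but less reliable for initial rates or comparing absolute fluorescence.

Try three runs first and check them against any values the app reports. Then combine everything into one long data frame, with a row per run, well, channel and time point, and a column marking digitised values.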